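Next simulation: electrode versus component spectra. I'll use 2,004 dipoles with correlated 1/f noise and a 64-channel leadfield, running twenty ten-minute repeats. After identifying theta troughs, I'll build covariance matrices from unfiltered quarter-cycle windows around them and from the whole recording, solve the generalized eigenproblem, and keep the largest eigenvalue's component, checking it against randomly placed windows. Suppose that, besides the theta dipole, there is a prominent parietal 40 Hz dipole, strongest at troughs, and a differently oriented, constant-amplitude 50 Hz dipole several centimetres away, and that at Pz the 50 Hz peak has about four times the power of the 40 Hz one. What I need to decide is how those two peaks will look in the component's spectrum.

The generalized eigendecomposition finds the channel weighting that maximizes variance in the trough windows relative to variance over the whole recording. A source is therefore favoured for how much it increases at troughs, whatever its absolute power. The 40 Hz dipole has a ratio above one. The constant 50 Hz dipole contributes about equally to both matrices, so its ratio is near one.

With no bandpass filter, could the stronger 50 Hz signal still leak through and hide the 40 Hz peak? Any that passes adds equally to numerator and denominator, pulling the ratio towards one, so the solution works to cancel it. That would fail if the two scalp patterns were nearly identical or the covariances poorly estimated. Here the dipoles differ in position and orientation, 64 channels give ample freedom to separate them, and ten minutes supplies roughly 3,000 troughs. Their closeness in frequency does not matter to a spatial filter.

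The component's spectrum should therefore reverse the ordering at Pz. The 40 Hz peak will stand out, with sidebands at 40 Hz plus and minus the theta frequency, while the 50 Hz peak will shrink to a small residual or disappear into the 1/f background. This should be consistent across the twenty repeats. Random windows should give leading eigenvalues closer to one, with no consistent selection of the 40 Hz source.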